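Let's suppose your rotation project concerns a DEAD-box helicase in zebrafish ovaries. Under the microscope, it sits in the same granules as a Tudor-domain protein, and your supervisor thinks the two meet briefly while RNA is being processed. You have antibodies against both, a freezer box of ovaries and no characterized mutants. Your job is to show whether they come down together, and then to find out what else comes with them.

You already have the right bait, which is the wild-type protein. You may be tempted to copy Vasa's motif II glutamate-to-glutamine trap, but remember that another helicase carrying that change can cling to RNA and still lose its protein partner.

So ask what the enzyme needs to finish its cycle. It needs magnesium, and you can take that away. Homogenize with 1 mM EDTA, no magnesium and no ATP, in a mild HEPES buffer with potassium acetate, detergent, reductant and protease inhibitors. Bind for an hour at four degrees, then wash three times, always with EDTA.

Will it work? The evidence is slim, and it won't suit metal-dependent complexes such as ribosomes. So run a second tube with 5 mM magnesium acetate instead, and a third with magnesium plus ATP or AMP-PNP. Divide your Tudor signal by recovered helicase, and see which tube best beats control IgG.

When you go hunting for new partners, analyze samples with and without nucleotide. The ATP that one partner needs may evict another.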